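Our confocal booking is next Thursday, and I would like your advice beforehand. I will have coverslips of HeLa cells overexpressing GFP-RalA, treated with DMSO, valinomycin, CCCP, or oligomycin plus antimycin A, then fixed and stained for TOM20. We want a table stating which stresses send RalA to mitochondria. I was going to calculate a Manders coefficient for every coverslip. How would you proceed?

Choose the metric for each drug after viewing the images and drawing line profiles through GFP and TOM20. RalA mainly forms puncta beside mitochondria after CCCP, and rings after the other two stresses. In practical experience, overlap detects the oligomycin plus antimycin response but misses nearby RalA after CCCP or valinomycin, so go by peak position rather than shape. Keep Manders for coincident peaks. For offset peaks, which you should expect with CCCP and valinomycin, measure how much the thresholded channels share sliding windows, score DMSO likewise, and enter increases as relocalization near mitochondria.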